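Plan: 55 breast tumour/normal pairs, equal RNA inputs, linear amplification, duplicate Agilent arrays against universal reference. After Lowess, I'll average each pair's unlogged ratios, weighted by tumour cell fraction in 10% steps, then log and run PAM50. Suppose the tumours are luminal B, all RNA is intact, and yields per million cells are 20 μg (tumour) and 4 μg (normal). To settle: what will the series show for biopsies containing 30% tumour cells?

If this series gave a wrong answer despite intact RNA and concordant duplicates, the place to look would be the weighting, which no array control tests. Equal RNA inputs erase the difference in RNA content per cell, whereas a real biopsy contributes RNA according to both cell number and yield.

Here that difference is fivefold. A million cells at 30% tumour would supply 0.3 × 20 = 6 μg of tumour RNA and 0.7 × 4 = 2.8 μg of normal RNA, making the extract 68% tumour-derived. The planned calculation gives the tumour only 30% of the weight, which corresponds to a biopsy with about 8% tumour cells. The error therefore follows directly from the stated yields and spans nearly four steps of the series.

Nonlinearity in measurement is a smaller concern. Averaging unlogged ratios against a common reference is appropriate, and saturation or Lowess adjustments should cause only modest departures by comparison.

As planned, the 30% point will probably show many tumours shifting from luminal B to luminal A or normal-like, as proliferation signals are diluted and normal breast transcripts rise. This will overstate misclassification in real biopsies containing 30% tumour cells. Those should resemble the series' 70% point and retain luminal B much more often, although borderline tumours may still switch. The remedy is to weight the tumour profile by 20f/[20f + 4(1 − f)], where f is the tumour cell fraction, and give the normal profile the remainder before logging and running PAM50.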